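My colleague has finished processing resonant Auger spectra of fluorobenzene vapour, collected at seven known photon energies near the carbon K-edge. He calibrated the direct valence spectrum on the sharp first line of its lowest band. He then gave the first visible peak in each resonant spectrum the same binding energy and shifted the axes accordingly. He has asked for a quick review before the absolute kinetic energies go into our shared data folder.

These spectra arise when a core electron is promoted to an empty orbital and the excited molecule ejects an electron. Participator decay reaches the same ionic states as direct ionisation, but the nuclei move in the meantime and populate different vibrational levels. An origin that dominates the direct spectrum can become unrecognisable, although its binding energy is unchanged.

His first visible peak may therefore be vibrationally excited, making the kinetic energies too high by a tenth of an eV or several tenths. Aligning leading edges or fitting the direct spacings would not rescue this, since edges and progressions change too.

I recommend choosing the reference again by envelope stability. He should overlay all isolated participator bands on their direct counterparts at each photon energy, with equal resolution and free height and offset, and keep the band that changes least. Its prominent peak supplies BE_ref in the direct spectrum and KE_ref on resonance. Each axis then needs (hν − BE_ref) − KE_ref added.

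Experience is too limited to predict the best band. His original choice stands if the overlays show a clearly identifiable origin throughout. The uncertainty should cover BE_ref and any remaining shape change.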